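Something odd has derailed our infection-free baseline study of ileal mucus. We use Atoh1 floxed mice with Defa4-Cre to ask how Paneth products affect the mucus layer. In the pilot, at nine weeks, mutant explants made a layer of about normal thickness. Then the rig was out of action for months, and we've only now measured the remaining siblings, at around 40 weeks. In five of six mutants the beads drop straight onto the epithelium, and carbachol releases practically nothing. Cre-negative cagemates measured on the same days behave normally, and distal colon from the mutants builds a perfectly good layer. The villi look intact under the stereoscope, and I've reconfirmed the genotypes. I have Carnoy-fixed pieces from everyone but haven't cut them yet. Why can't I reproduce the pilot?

My best bet is that your pilot was right, and the older mutants have since lost their ileal goblet cells. Goblet and endocrine cells also need Atoh1, and with age this cross can lose secretory cells broadly in the small intestine while the colon is spared. Rare recombination in stem cells might build up Atoh1-null crypts, though the mechanism and timing are uncertain. Your controls clear the rig.

Cut the Carnoy blocks, plus any from the pilot, and stain with Alcian blue/PAS and for Muc2, lysozyme and chromogranin A. Mutant colon is a positive control for the goblet and endocrine stains.

- If goblet and endocrine cells are missing across whole crypt-villus units, deletion has probably spread. Check by PCR for the recombined allele in villus epithelium. I'd expect more spared patches in your sixth mouse.
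- If goblet cells are present but empty, suspect exhaustion from chronic inflammation, and check an H&E.
- If they're full, suspect a secretion defect, and compare fixed explants before and after carbachol.

If the goblet cells are gone, these mice can't isolate the effect of Paneth products. Run the study at about nine weeks, as in your pilot, and count goblet cells beside every explant. A tdTomato reporter would reveal any stem cell recombination as ribbons running up the villi. For older animals, use an inducible Paneth ablation model or cross your driver to Rosa-LSL-DTA, which kills recombined cells and so shouldn't leave mutant crypts. Validate either at the age you use it.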